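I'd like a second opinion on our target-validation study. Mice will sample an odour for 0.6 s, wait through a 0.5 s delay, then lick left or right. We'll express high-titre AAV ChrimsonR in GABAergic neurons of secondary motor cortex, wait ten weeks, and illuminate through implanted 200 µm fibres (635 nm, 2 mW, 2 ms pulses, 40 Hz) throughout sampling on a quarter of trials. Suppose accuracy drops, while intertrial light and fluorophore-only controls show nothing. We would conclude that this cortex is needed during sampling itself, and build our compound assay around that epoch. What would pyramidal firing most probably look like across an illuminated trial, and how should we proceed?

Each trial delivers 24 pulses at an 8% duty cycle, averaging 0.16 mW, so heating should be negligible. The controls also argue against distraction by visible red light. At the tip, though, 2 mW over 0.03 square millimetres is about 60 mW per square millimetre, ample for a sensitive opsin after ten weeks of strong expression.

Would pyramidal cells escape between pulses? ChrimsonR closes with a time constant of roughly 15 ms, so about a fifth of the current survives each 23 ms gap. Add synaptic inhibition and I expect nearly continuous suppression close to the fibre.

The harder issue is when that suppression ends. If the current is ten times what an interneuron needs to fire, simple decay keeps it above threshold for only about 35 ms. But any slow component matters more at high expression, and two dozen synchronous volleys can recruit GABA-B inhibition lasting hundreds of milliseconds. Recurrent activity must then rebuild, possibly with an overshoot. These times are comparable to the entire 500 ms delay, and this cortex plausibly holds the planned lick during that interval. Intertrial light cannot exclude such carryover, because the circuit presumably has longer to recover and no choice to maintain.

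So I expect firing to collapse within milliseconds, stay low throughout sampling, and remain depressed into the delay, perhaps rebounding before the lick. I am fairly confident that recovery will lag the light, though unsure whether it takes a tenth of a second or the whole delay. The accuracy drop would implicate this cortex without establishing the epoch.

I would hold off building the assay around sampling. First I would record pyramidal units in these mice at the actual expression age, lowering the power or ending the train earlier until firing normalises by delay onset. Then I would repeat the behaviour with that calibrated light, alongside matched delay illumination, and adopt the sampling epoch only if its deficit survives.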